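Tiny nuclear dots can shine with a GFP-tagged protein and yet stay blank with an antibody that finds that protein elsewhere in the fixed cell. Possibly its binding sites are covered, or the antibody penetrates poorly.

Something similar affects hippocampal neurons, where routine paraformaldehyde fixation can hide nitric oxide synthase, probably by masking antibody sites. Accurate genetic labelling then looks leaky, and lighter fixation reveals more of the enzyme. In both cases the protein is there, but the antibody misses it.

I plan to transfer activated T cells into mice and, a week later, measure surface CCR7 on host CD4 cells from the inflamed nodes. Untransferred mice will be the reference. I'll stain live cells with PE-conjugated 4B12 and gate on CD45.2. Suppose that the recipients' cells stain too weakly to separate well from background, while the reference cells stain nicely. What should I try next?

I'd be trusting an antibody in one environment because it works in another. When surroundings obstruct a binding site, the signal drops with no change in amount, and a brighter label won't correct the comparison. My reference cells are like the well-stained parts of that fixed cell, and my recipients' cells are like the dots. I could report a receptor loss that never occurred.

I have no fixative to weaken, though. The known obstruction here is bound chemokine, particularly CCL19, which can keep 4B12 off surface CCR7. Not every lab sees this, so I need my own test. I'll divide cold cells from every mouse, references included, between a mock wash and ice-cold 0.2 M acetic acid with 0.5 M NaCl, then neutralize at once, wash twice and stain. Within 15–60 seconds, I'll pick the shortest exposure that restores staining on cells loaded with CCL19 on ice, without harming viability, lineage markers or unloaded cells' signal.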